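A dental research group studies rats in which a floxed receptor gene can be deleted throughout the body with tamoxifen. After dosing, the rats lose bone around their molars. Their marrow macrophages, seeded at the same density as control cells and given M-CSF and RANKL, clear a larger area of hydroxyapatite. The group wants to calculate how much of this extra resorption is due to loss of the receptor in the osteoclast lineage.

Subtracting control from knockout resorption is customary, but it yields G + H, where G is the intrinsic effect and H is carry-over from living in a mutant rat. H may be everything, and extra rats cannot separate the terms.

To remove H, isolate macrophages from undosed rats and delete in culture, confirming gene loss. In Cre-positive cells, 4-hydroxytamoxifen minus vehicle gives G + T, where T is the drug's own effect. In Cre-negative cells, it gives T. Subtracting the second difference from the first leaves G. Compare its confidence interval with the original gap.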